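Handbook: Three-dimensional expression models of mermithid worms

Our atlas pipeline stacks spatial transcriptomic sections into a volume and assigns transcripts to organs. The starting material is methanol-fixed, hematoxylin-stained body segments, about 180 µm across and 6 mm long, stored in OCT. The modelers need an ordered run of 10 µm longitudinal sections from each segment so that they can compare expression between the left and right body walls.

Transfer each segment onto an OCT surface that the cryostat has already cut flat. This places the tissue itself in the cutting plane, which aligning or capping its storage block does not ensure.

A segment of width d and length L, tilted by θ and cut at thickness t, supplies roughly (d − L tan θ)/t complete layers. Ours supply 18 when level and fewer than half as many at 1°, leaving partial profiles that are hard to register.

1. Freeze blank OCT on a chuck and cut until an unbroken face exceeds the segment's size. This face records the blade's path.
2. Lock the head angle and mark the chuck's rotation. The face is only a valid reference in that position.
3. Excavate the cold segment, guided by its color. Pare away the old medium, because leftovers act as a wedge.
4. Rest the entire segment against the face. Soften an arched one only until it settles, to limit warming.
5. Cover it sparingly with chilled OCT and freeze it immediately. Melting the bed would destroy the reference.
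6. Retract the head to clear the added height, return the chuck to its mark, and wait for the temperature to stabilize.
7. Advance at 10 µm and keep everything from the first hint of tissue, since there are few layers to spare. Keep neighboring sections' OCT from overlapping so that they attach well.
8. Confirm that both tips emerge within a few cuts. A traveling patch signals tilt, while disconnected patches suggest a bow.

Practice on surplus material. Support for better sections is qualitative, and RNA safety is only lightly tested, so compare integrity numbers from transferred and untransferred segments, pooling two or three per extraction. Do not assume that unfixed tissue tolerates this handling.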